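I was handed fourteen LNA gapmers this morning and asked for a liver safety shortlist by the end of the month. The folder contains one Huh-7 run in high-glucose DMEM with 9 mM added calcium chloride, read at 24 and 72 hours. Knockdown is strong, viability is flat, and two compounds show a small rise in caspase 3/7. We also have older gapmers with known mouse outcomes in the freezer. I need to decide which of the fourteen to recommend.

I can't clear anything from this run. Knockdown tells me the oligos got in, but Huh-7 cells with glucose available can cover their ATP needs through glycolysis. Mitochondrial damage seems to be part of gapmer toxicity, so those small caspase rises could be muted versions of something serious. On galactose the cells will have to respire, and death and caspase activation should stand out much more. Our low-glucose DMEM won't do, because it still contains about 5.5 mM.

1. For each 50 mL, I'll combine 43.55 mL glucose-free DMEM, 5 mL FBS, 0.5 mL of 1 M galactose and 0.45 mL of 1 M CaCl₂, with the last 0.5 mL reserved for oligo. That gives 10% serum, 10 mM galactose and 9 mM added calcium. A conventional base with 4 mM glutamine and 1 mM pyruvate will serve.
2. I'll make the same medium with glucose for parallel plates.
3. I'll titrate everything to 3 µM, including hepatotoxic and tolerated gapmers from the freezer.
4. I'll pilot days two through five and keep the times that best distinguish those controls. I expect toxicity to begin near 48 hours and cell loss by 72, so the old 24-hour negative means little.
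5. I'll subtract background and divide by oligo-free wells with matching sugar and calcium, because galactose alone alters growth.
6. I'll accept the run only if untreated galactose cells are healthy and the controls separate, then set cutoffs from the controls.

Anything causing dose-dependent harm in galactose gets flagged, however normal its glucose plate looks. I'll follow up with propidium iodide for death and JC-1 for depolarization.

The gapmer evidence behind this is slim, so I'll check it against the rest of our older compounds. My report must also say that Huh-7 can miss mouse-specific off-targets and immune effects.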